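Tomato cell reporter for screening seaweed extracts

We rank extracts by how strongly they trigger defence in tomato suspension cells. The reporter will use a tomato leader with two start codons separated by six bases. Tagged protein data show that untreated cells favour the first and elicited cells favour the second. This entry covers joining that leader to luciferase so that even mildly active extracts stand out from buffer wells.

1. Clone the entire leader, because short fragments may not switch. Begin luciferase at the second start.
2. Insert one base between the starts, making the first an out-of-frame decoy. This alone leaves buffer wells glowing, since ribosomes that miss the decoy still reach luciferase.
3. Make the two decisive changes together. Put an adenine-rich consensus context, with a purine at −3, before the decoy, and add a 15-nucleotide spacer after it. Either alone can leave background, while elicited bypass can survive both. The gap becomes 6 + 1 + 15 = 22 bases, which is not divisible by three.
4. Exclude new start codons and any decoy-frame stop before luciferase, since these could allow unwanted initiation.
5. Test with buffer and a known elicitor beside frameshift-only, context-only, spacer-only and in-frame versions. The design comes from a single leader and needs confirming in tomato.
6. Check that light rises while mRNA does not, showing that the response is translational. If background persists, adjust the context and change the spacer three bases at a time.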